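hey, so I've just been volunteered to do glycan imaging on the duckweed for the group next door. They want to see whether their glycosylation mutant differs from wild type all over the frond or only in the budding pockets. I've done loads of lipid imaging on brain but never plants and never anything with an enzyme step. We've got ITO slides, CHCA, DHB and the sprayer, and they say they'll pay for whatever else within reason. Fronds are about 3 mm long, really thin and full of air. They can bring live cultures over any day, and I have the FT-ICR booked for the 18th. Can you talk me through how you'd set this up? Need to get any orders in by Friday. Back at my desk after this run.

I'd image paraffin sections cut parallel to the frond surface, since the cuticle blocks enzyme on whole mounts and the pockets are enclosed. Unfixed cryosections like those you use for lipids can give few or no glycans from plants, probably because the glycoproteins wash out or stay inaccessible.

By Friday, order PNGase H+ (confirm delivery), horseradish peroxidase, formaldehyde, polylysine and citraconic anhydride, and book histology. PNGase F misses plant core α1,3-fucosylated glycans, so it could make the genotypes look misleadingly different. Ask which gene is mutated so you know which peaks should shift.

Get cultures now. Vacuum infiltrate with 4% formaldehyde until the fronds sink, then fix overnight at 4 °C. Set them flat in agarose before processing, both genotypes together, from three cultures each. Collect every 7 µm section on polylysine-coated ITO, as you'll get few.

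Bake for an hour at 60 °C, dewax, rehydrate and steam for 30 minutes in 10 mM citraconic buffer, pH 3. Dry without a water rinse to keep the tissue acidic for H+, and spray enzyme at roughly 0.1 mg/mL in its recommended acidic conditions. Incubate humid at 37 °C for two hours initially, avoiding droplets, then spray CHCA at 7 mg/mL.

Run positive mode, m/z 900 to 2500, at 30 to 50 µm. Boiled peroxidase and wild type should give 1211.42, absent from a section masked from enzyme. Compare glycan ratios, because the dense pockets will look brighter anyway.

This preparation may not carry over to duckweed, so try one slide before the 18th. If sectioning or delivery fails, profile dissected pockets against the remaining frond using pepsin then PNGase A.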